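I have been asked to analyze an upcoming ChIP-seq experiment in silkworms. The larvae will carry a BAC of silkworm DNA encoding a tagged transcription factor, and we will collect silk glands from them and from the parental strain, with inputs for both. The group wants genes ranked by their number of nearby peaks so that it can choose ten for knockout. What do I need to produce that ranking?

If I rank straight away, the top ten could be filled with genes that just happen to share the BAC. Subtracting input and a BAC-free control still leaves about a quarter of fly Atf3::GFP calls in that construct's source interval. I don't know whether silkworms will follow suit, and counting is much cheaper than making knockouts.

So I need the clone's complete coordinates first. I'll compare its peak count with total peaks times clone length divided by mappable genome size. I'll also count in equally long stretches on each side, to allow for natural clustering.

If nothing stands out, I'll rank everything and mark the interval. If peaks are heaped there, I'll rank without them, then add back those supported by the factor's motif. I'll learn the motif from the rest of the genome and judge its worth by how often random peak-sized pieces of the interval match. The group will get both the retained and excluded lists, and any gene from the heap will need native-antibody ChIP-qPCR in parental glands before I recommend knocking it out.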